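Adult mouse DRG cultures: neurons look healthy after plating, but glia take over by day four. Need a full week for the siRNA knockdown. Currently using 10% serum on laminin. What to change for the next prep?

Drop the serum, which is driving the glial proliferation, and add a short antimitotic treatment. Adult DRG neurons survive well in defined medium, and those two changes should get you through the week.

- Use Neurobasal-A with 2% B-27, 2 mM GlutaMAX and penicillin/streptomycin, on laminin over poly-D-lysine. Change half the medium every two or three days. Adult neurons don't need NGF to survive, but 10 to 50 ng/mL is useful if your target depends on it.
- Add 10 µM FUdR with 10 µM uridine the morning after plating, and leave it for about 72 hours. Starting early matters because it is much harder to clear an established layer. AraC at 1 to 2.5 µM for 48 hours also works, but is more likely to stress the neurons.
- Trim the roots and nerve stumps close to each ganglion, since they bring in many Schwann cells and fibroblasts. Spinning the suspension through 15% BSA at about 200 to 300 g for 10 minutes removes myelin and some small cells.

Avoid overlapping lipid transfection with the antimitotic, as the toxicities can add up. Electroporating before plating or using self-delivering siRNA fits this schedule well, and both generally work better in adult neurons than lipids do.

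On the next prep, split the cells among serum-free medium alone, FUdR and AraC, each with and without control siRNA. At day seven, count βIII-tubulin-positive neurons and total nuclei, and choose the mildest condition that keeps glia in check. Some surviving satellite cells are normal. If glia rebound, keep FUdR in throughout. If the neurons attach poorly without serum, plate in it for two to four hours and then switch.

Confirm knockdown in the neurons themselves by immunostaining if you can, because glia often take up siRNA more readily and can distort a whole-well qPCR or blot.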